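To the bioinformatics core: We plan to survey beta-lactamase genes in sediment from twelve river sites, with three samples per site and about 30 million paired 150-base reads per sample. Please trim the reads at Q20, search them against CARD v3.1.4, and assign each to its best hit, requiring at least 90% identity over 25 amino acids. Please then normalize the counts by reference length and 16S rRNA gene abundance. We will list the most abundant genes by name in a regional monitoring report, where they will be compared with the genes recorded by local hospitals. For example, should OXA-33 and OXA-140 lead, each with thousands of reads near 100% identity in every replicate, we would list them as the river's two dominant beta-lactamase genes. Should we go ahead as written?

Is the sampling or processing likely to mislead? I see little to change. Thirty million read pairs in triplicate should reveal the abundant genes, Q20 trimming is reasonable, and normalizing by length and 16S supports relative comparisons.

Could the hits be unrelated proteins? At 90% identity over 25 amino acids, an occasional conserved motif might slip through, but that is a poor explanation for thousands of nearly perfect matches.

Does a best hit identify the named gene, though? A 150-base read covers at most 150 / 3 = 50 amino acids of an OXA protein roughly 275 long. Many numbered variants differ by only one or a few residues, so most reads match several equally well. The winner may then reflect database order or tie-breaking, and the true source may be absent from CARD altogether.

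Wouldn't high identity and agreement among replicates protect us? No, because shared regions match perfectly, and the same tie-breaking rule can repeat the same mistake in every sample. Reads labeled OXA-33 and OXA-140 could come from relatives that hospitals record under other numbers. I have not established that this happens with these entries, but the report could wrongly suggest that the river and hospitals carry different genes.

Would a stricter cutoff or assembly solve it? No cutoff separates identical stretches, and sediment assemblies can merge close variants. It is cheaper to report only what the reads can distinguish.

So should you go ahead? I would keep the sequencing and search, but change the counting and naming. Group closely related references, starting at about 90% protein identity and merging groups that share many tied reads. Report each as a group with its members listed, and put the hospital genes into those same groups. As one precaution, name an individual variant only when reads cover its whole length and support its distinguishing positions together.

I am confident that best hits alone cannot justify variant names, and I expect, somewhat less firmly, that the group rankings will hold up.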